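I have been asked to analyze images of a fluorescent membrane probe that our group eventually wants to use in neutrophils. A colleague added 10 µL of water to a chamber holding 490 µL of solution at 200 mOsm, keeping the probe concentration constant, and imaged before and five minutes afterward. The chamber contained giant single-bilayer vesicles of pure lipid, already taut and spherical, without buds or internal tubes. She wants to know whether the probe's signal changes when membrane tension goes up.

Can I take the added water to mean added tension? With living cells I would hesitate. Stimulated neutrophil-like cells can tolerate a halving of osmolarity with no detectable change in tether force or polarity, possibly by releasing spare membrane or regulating their volume. Results differ among labs, so anyone using cells should check by measuring tether force across several dilutions.

These, however, are taut lipid vesicles. They have no stored folds to open and no transporters to unload solute. Incoming water has to stretch the bilayer, so the usual reading is right and I can go ahead.

1. I will confirm the final osmolarity. It is 200 × 490/500, or 196 mOsm.
2. I will estimate the swelling. An ideal vesicle gains about 2% in volume at this dilution. Its fractional area increase is (200/196)^(2/3) − 1, or about 1.4%.
3. I will multiply that strain by the stretching modulus, roughly 200 mN/m for a typical fluid bilayer. This gives an increase approaching 3 mN/m. It is an upper estimate, because residual thermal ripples take up some strain and internal pressure opposes some swelling.
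4. I will match each vesicle between the two images, leaving out any that burst, visibly leaked or drifted out of focus.
5. I will measure the background-subtracted signal around each equator, using identical settings for both images, and correct for any bleaching.
6. I will calculate the change for each vesicle and report the average and spread, noting that they all came from one chamber.

I can label the second image as the higher-tension condition and answer her question from the data in hand. This analysis needs no search for a stronger dilution, which would mainly risk rupturing the vesicles.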